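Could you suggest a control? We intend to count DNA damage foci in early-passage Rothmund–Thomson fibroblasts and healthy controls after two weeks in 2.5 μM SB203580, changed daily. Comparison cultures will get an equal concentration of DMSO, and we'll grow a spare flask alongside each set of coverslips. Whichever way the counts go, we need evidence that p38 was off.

Solvent effects on the foci would be most people's first thought, but your matched DMSO covers those. The harder matter is proving that an enzyme is silent in cells whose signalling may be unusual. Events well downstream can carry on through other inputs, even when they stop reliably in healthy cells.

For p38, the tempting event is HSP27 phosphorylation at Ser82, which lies beyond MK2 and is open to other kinases. If both that signal and your counts were unchanged, you would write off an informative negative result as a failed treatment.

There is modest evidence, so far unexplained, that Rothmund–Thomson fibroblasts can retain phospho-HSP27 during effective SB203580 treatment, although healthy fibroblasts show the expected decline. Look at p38's own substrate instead. Harvest every spare flask while it is cycling and probe for total MK2, running the gel far enough to split the bands around 45–50 kDa. Your evidence is a doublet in DMSO that loses its upper, activated band in the drug, shown separately for each strain.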